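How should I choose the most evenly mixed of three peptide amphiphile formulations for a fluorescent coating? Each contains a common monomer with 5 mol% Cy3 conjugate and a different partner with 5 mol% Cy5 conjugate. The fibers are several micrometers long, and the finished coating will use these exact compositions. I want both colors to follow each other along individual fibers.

Best answer: Comparing molecules through permanently assigned labels often calls for care, since a bulky or charged addition can change their associations. With amphiphiles, reversing Cy3 and Cy5 can alter both the mean correlation and its distribution, so one assignment may misrepresent the unlabeled pair.

But that error needs an unlabeled pair that you are trying to describe, and you have none. Your dyes are ingredients, and their influence belongs to the product.

Use ordinary two-color imaging on the formulations as they stand. Calculate zero-shift normalized cross-correlation for each fiber, compare the distributions across independent preparations, and choose the formulation that scores consistently highest.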